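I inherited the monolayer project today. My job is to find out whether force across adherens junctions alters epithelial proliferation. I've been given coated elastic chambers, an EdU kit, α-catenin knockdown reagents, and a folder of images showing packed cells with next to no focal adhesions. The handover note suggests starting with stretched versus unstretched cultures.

How does the force reach the junctions? It passes through matrix attachments, however faint they look. That could activate focal adhesion kinase (FAK) and encourage division just as the junctions discourage it. I might get a flat result and wrongly abandon the idea.

So I need FAK quiet before I pull. I'll add 10 µM PF-573228 two hours early and maintain it, in unstretched partners too, with vehicle pairs alongside. Then I'll apply 20% stretch for eight hours, labeling during the last two. Basal pTyr925 staining will tell me whether stretch activates FAK and how far I can lower the dose.

The knockdown belongs on top of the inhibitor, as does its control. In untreated cells there might be nothing for it to reverse.

I'll take stretched over unstretched EdU fractions and compare their logs across at least four independent repeats. I'd believe in cancellation if suppression appeared with the drug and disappeared with α-catenin depletion.

I shouldn't assume that outcome, since the evidence is thin and labs disagree. I'll check which way our cells go and try a second FAK intervention.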